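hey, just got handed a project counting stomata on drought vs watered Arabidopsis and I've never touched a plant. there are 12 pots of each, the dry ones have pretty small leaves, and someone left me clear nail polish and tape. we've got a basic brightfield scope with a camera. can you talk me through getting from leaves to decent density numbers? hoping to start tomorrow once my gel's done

Make nail polish impressions, practicing on a spare plant first. Take one fully expanded leaf of comparable age per pot. Paint a thin patch on the underside, midway along and beside the midrib. Let it dry for 10 to 15 minutes, press on clear tape, peel, and stick it to a slide. If small leaves tear, anchor them on double-sided tape.

Photograph four fields per leaf at 20x, avoiding veins, with the condenser diaphragm partly closed for contrast. Calibrate with a stage micrometer and count blind in Fiji's Cell Counter. Stomata look like tiny lips. Divide by field area in mm² and average per pot, giving n = 12 per group.

Smaller cells alone can raise density, so also count the jigsaw-shaped pavement cells and report stomatal index: 100 × stomata/(stomata + other epidermal cells).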